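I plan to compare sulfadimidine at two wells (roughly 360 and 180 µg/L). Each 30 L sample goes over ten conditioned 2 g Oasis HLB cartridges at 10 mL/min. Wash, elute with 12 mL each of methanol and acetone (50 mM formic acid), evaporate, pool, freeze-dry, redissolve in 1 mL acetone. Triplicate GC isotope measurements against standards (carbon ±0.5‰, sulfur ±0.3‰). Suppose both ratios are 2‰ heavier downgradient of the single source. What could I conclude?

Your samples undergo extraction and drying while the standards presumably do not, and a shared bias cancels between wells only if it is equal in both. Each cartridge receives 3 L and at most about 1.1 mg of sulfadimidine, a light load for 2 g of HLB. Different organic matter could alter recovery, but sorption fractionates such a large molecule weakly, and it is essentially nonvolatile. A 2‰ difference in both elements would require large, unequal and unusually selective losses, which is unlikely.

The GC deserves more attention. Your extracts will contain up to about 10.8 and 5.4 mg/mL, plus different concentrated matrices. Sulfadimidine can decompose in a hot inlet, so amount-dependent losses or coelution need not cancel. Dilute to matched peak sizes, check peak purity, and run a known standard through the procedure in each well's matrix. With clean peaks and stable standards, I would expect residual bias well below 2‰.

The uncertainties on the differences are about 0.7‰ for carbon and 0.4‰ for sulfur, so both shifts are resolved, sulfur more convincingly. With a single source of stable isotopic composition, you could conclude that sulfadimidine is probably being transformed between the wells, since dilution leaves the ratios unchanged and sorption barely moves them. Attributing the whole concentration drop to reaction implies enrichment factors of roughly −3‰, which is plausible. You would need pathway-specific factors to calculate the fraction degraded, and the shifts alone would not establish biodegradation or mineralisation.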